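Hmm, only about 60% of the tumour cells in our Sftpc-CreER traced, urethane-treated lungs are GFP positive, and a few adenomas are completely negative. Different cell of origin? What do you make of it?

My bet is incomplete labelling. Urethane adenomas are largely clonal and generally arise from type 2 cells, so a founder that escaped recombination would give a completely negative tumour.

The quickest check is to co-stain for GFP and pro-SPC and count labelled type 2 cells in normal regions of the same lungs. Compare that with the fraction of positive tumours in each mouse, scoring whole tumours because a few large ones can skew pooled cell counts. If the fractions roughly match, there's no need to invoke another origin.

If you mean 60% within individual adenomas, the negatives may be macrophages, vessels and stroma, so recount using NKX2-1 and anti-GFP, which also picks up weak signal. Truly negative epithelial patches could reflect reporter silencing or loss, or merged tumours. PCR on microdissected negative areas helps, since a strong recombined band points to silencing or failed detection. An unrecombined band doesn't exclude a type 2 founder, because some reporters resist Cre in adult cells. That varies by line and may not apply in lung, so if yours is a random insertion, check it against a Rosa26 reporter with the same driver and dosing.

I'd only pursue another origin if type 2 labelling is above about 90% and unrecombined tumours are clearly overrepresented. Pro-SPC staining in the tumour won't settle that, as other lineages can acquire it, so you'd need an airway trace such as Sox2-CreER.

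For the next cohort, give four or five tamoxifen doses at 75 to 100 mg/kg, wait three weeks before urethane, and take a couple of lungs then to measure baseline labelling.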